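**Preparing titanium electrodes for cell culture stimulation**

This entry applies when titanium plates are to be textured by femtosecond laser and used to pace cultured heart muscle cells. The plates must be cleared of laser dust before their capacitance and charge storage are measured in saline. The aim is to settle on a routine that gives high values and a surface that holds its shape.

Compare CO₂-snow cleaning with sonication before adopting either. On Pt-10Ir textured near 10 J/cm², a minute of ethanol sonication detaches pieces up to about 10 µm long and leaves less capacitance than snow does. Whether titanium behaves likewise is unknown.

1. Texture six plates identically, so that cleaning is the only variable.
2. Take electron micrographs of spots you can find again. A damaged surface can look well textured, so you need this baseline.
3. Sonicate three plates in ethanol for one minute. Spray the others with snow at about 30° to the stage, giving matched groups.
4. Revisit the spots. Missing micron-sized features show breakage during cleaning.
5. Run 45 voltammetry cycles in saline, record capacitance and charge storage, and image again to judge stability. This ranks the treatments without explaining any electrical difference.
6. Check both groups against their baselines, because a tie can mean that both were damaged.
7. Adopt snow if it preserves more texture, capacitance or charge storage with similar stability. Otherwise, use sonication.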